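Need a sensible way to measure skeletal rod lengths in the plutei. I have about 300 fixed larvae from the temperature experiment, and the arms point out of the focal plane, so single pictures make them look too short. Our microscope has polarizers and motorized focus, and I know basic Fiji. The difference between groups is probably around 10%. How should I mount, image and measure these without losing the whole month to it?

Take quick z-stacks between crossed polarizers and calculate each length from the 3D coordinates of its ends. The calcite glows against a dark background, and the rods are usually straight enough for two clicks each. Allow about a week.

Image soon, because unbuffered fixative dissolves skeleton. If they must wait, rinse and store them in 70% ethanol. Mount 10 to 20 larvae per slide in seawater at about pH 8, supporting the coverslip with enough layers of double-sided tape to clear the arms. Seal the edges and have someone code the slides.

Use a 20x objective if the larvae fit, with 2 µm steps and the condenser fairly open to make depth easier to judge. Rods go dark at certain orientations, so uncross the polarizers slightly if tips disappear. Alternate between treatments and take every intact larva you meet.

In Fiji, check the calibration under Image > Properties, then use the point tool to record the origin and tip of one postoral rod, each in its sharpest slice. Do the same for the body rod. In a spreadsheet, length is sqrt(dx² + dy² + dz²), all in micrometres. With a dry objective and aqueous mount, multiply dz by about 1.33 first, because focus travel underestimates depth. For curved rods, add intermediate points and sum the segments.

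Try 15 larvae first and measure them twice on different days. Agreement within 2 to 3% is ample. If stacks prove slow, photograph each end in focus and note the two z readings. Flattening under a coverslip is faster still, but can break rods, so check it against 3D measurements before relying on it.

Compare temperatures using culture means or a mixed model, since larvae from one jar are not independent replicates. About 20 per culture is usually enough, which may spare you measuring all 300.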